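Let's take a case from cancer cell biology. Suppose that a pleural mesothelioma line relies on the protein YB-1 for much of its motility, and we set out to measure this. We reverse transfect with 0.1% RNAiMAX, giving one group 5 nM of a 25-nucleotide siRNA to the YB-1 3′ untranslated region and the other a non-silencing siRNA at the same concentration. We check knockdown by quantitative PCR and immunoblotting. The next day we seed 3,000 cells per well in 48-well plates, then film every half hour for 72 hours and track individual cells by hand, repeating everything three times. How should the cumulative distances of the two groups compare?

We expect the siRNA to deplete YB-1 over the first day or two, and knockdown typically lasts several days, covering most or all of our film. Sparse seeding lets us follow cells moving freely, and summing their half-hourly steps gives each cell's total path length.

We might wonder whether the siRNA could change movement through toxicity or by silencing other genes. At 5 nM, however, the dose is low, which limits off-target silencing, and our control cells receive the same amounts of lipid and RNA, so they share the general stress of transfection. A sequence-specific side effect remains possible, but to overturn our prediction it would have to speed the cells up enough to offset losing a protein on which much of their motility depends. We have no reason to expect that.

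With knockdown confirmed by PCR and immunoblot, we should therefore see the cumulative distance curves separate over time in all three repeats, with the YB-1-depleted cells travelling substantially shorter distances than the controls over 72 hours.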